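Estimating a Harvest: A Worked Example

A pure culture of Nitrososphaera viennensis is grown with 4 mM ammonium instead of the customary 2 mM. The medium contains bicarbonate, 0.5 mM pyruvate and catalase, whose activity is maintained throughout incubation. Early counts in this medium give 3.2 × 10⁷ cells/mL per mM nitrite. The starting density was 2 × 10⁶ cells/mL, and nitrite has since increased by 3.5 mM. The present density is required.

Nitrite can overstate biomass when pyruvate is the only peroxide scavenger and ammonium is raised without it. The pyruvate runs short, and division may stop while oxidation persists. Such cultures are given at least 1 mol of pyruvate per 2 mol of ammonium.

This medium, however, contains active catalase, which removes peroxide regardless of the pyruvate remaining. The ordinary calculation therefore applies. Multiply the yield by the nitrite formed and add the starting density: (3.2 × 10⁷ × 3.5) + 2 × 10⁶ gives about 1.1 × 10⁸ cells/mL.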